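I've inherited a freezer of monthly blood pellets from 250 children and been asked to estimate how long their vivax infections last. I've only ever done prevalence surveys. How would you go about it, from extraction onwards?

I would use qPCR, genotype the positives and model how long each clone persists, since consecutive positives can be different infections.

1. Check consent, and link tubes to dates and treatments.
2. Extract with 96-well silica kits, eluting in 50 to 100 microlitres and including blanks. Pilot 20 children first.
3. Run vivax 18S qPCR with standards, retesting negatives that fall between positives.
4. Type positives at msp1F3 and MS16 by capillary electrophoresis, or use amplicon sequencing if mixed infections dominate.
5. Tabulate each clone's presence by visit, and fit a hidden Markov model (msm in R) to allow for missed detections, censoring at treatment.

Report duration of blood-stage carriage including same-clone relapses, which you cannot reliably separate. Adding relapses to a single-marker model tends to split long infections into short ones, so treat that estimate as a probable lower bound unless the model recovers long durations from simulated data. Monthly sampling will also miss some brief infections.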